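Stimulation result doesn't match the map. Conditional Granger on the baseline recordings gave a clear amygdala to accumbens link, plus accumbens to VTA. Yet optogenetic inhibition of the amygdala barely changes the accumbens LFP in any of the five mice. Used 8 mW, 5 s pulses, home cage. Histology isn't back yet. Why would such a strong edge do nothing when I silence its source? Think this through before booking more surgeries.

My best bet is that I haven't silenced the projection, though the edge could also mislead. In order, I should check:

1. Inhibition may have failed. I need histology for expression and fibre placement, plus amygdala spiking during light if recordable.
2. Shared input from unrecorded cortex, thalamus or hippocampus could create the edge, since conditioning only covers recorded sites.
3. Raw LFP may hide a real effect. I'll compare power and coherence in the edge's band, matching movement and excluding light transitions.

Surgeries can wait for histology and that reanalysis. Poor targeting means fixing the virus or coordinates. If silencing is verified and coherence persists, shared input becomes my favourite, and the next cohort gets accumbens units, an upstream electrode and opsin-free controls.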